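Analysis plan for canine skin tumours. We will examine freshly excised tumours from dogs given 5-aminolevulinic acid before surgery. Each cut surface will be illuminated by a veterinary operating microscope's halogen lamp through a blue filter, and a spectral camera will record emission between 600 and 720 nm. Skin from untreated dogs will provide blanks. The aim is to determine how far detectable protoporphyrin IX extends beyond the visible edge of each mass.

The usual approach assumes a decreasing autofluorescence background, which fails when reflected lamp leakage makes the background climb toward the red. Faint porphyrin may then be missed. We will instead fit nonnegative protoporphyrin IX and photoproduct spectra together with a straight line whose intercept and slope may be positive or negative. A pixel will count as positive when its protoporphyrin amplitude exceeds its own 99.99% confidence half-width, about four standard errors, calculated from that pixel's fit. Because the line is an approximation, we will check blank skin for systematic residuals before analysing tumours.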